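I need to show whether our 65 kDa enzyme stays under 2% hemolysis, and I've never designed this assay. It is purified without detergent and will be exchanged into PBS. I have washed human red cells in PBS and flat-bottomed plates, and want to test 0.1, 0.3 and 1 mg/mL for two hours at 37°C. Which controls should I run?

Leftover detergent is the usual suspect in these assays, but your preparation never meets any.

Think instead about what your untreated cells will go through. A seemingly empty condition can produce the very response being measured, and the treatment is then credited only with the remainder. Psychologists meet this when a quiet nature video, used as a control, itself induces detachment and makes their real induction look weak.

For washed cells, two warm hours in PBS can be that video. They may lyse noticeably, while wells containing your enzyme may be spared, probably because protein coats surfaces and protects membranes. Your enzyme could then exceed 2% and still look identical to the blank.

Use bovine serum albumin (BSA) as your zero, since "same as PBS" won't support your claim. Prepare it in the enzyme's buffer at all three concentrations, which also roughly matches molarity. Add full-lysis and PBS-only wells and a time-zero sample. At each dose calculate 100 × (enzyme − BSA)/(full − BSA), reporting PBS separately. If the BSA wells rise well above time zero, use fresher cells or shorten the incubation.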